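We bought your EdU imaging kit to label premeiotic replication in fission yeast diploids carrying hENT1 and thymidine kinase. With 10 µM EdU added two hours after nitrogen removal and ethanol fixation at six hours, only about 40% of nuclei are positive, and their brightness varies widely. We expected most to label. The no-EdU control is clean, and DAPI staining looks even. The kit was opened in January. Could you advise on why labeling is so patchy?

Most likely, only some cells replicated during the labeling window. Meiotic entry after nitrogen removal is asynchronous, so cells catching only part of S phase label dimly. Check DNA content hourly, and compare EdU addition at one and two hours with fixation at six and eight. Earlier addition can also label the final mitotic S phase. For tighter timing, use G1-arrested pat1-114 cells.

Standard h+/h- diploids also include cells that express only one mating type and should stay unreplicated. If you see mating and a persistent 2C peak, rebuild from nonswitching H1Δ17 parents with a different drug marker linked to each mat1 allele, selecting for both.

Alongside, label vegetative cells for one generation, when nearly all should be positive. If they are patchy too, prepare fresh buffer additive (replace it if brown), use the cocktail within 15 minutes, and try brief Zymolyase digestion. Even DAPI doesn't guarantee even click labeling. If that fails, verify both transgenes in fresh colonies.

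Avoid raising the EdU, which can stall cells. Try 1 to 2 µM if progression slows.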